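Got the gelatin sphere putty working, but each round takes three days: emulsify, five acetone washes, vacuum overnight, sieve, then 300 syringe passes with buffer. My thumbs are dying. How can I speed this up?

Tackle the 300 passes first, since many are probably just filling time while the beads hydrate. Your overnight vacuum may be why: high vacuum, even without heat, can make uncrosslinked beads slow to wet, and shear only sticks them together once hydrated. For your existing powder, spread it along the barrel, add cool buffer, then rest it capped for an hour before mixing. Compare portions given 50, 100 and 200 passes with your usual putty, at the same age and temperature. A wide-bore connector and the narrowest syringes that fit the batch will spare your thumbs. If it really needs the shear, borrow a dual asymmetric centrifugal mixer and try 30 second bursts at about 2,000 rpm, keeping uncrosslinked beads below 25 °C.

Next batch, skip the vacuum and air-dry a thin layer in the hood to constant weight, allowing 24 hours at 25 °C and about 25% relative humidity. If a water drop sinks in within about a second, try mixing without the rest.

The biggest time saving is making powder less often. Run several emulsions in parallel, since a larger vessel can change bead size, then pool, dry and sieve once. Weighed portions keep for months sealed with desiccant (recheck wetting after storage), so each round of putty should take about an hour at most.

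You can also try three acetone washes of about ten bead volumes each, resuspending fully and collecting on a solvent-compatible suction filter in the hood. Evaporate some of the last wash on glass, and wash again if it leaves grease. Change this step last, because leftover oil slows wetting and could put those passes straight back.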